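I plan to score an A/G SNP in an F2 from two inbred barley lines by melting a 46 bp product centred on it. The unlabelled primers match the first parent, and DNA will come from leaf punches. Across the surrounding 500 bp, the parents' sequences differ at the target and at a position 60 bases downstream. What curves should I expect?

You are copying two alleles together, so it is fair to ask whether one will be favoured. Transposon mappers can lose one end of an insertion altogether, probably because its sequence amplifies or aligns poorly. In small-amplicon melting, a mismatch on one chromosome, even under a primer's 5' end, can drag the heterozygote's curve toward the matched allele's homozygote.

That requires a variant within a primer site. Your product extends only about 23 bases either way, so the downstream difference lies well outside it, and both chromosomes match both primers. Expect two homozygote curves, typically 0.6 to 2 °C apart, and one heterozygote shape with an early-melting shoulder. Call them as usual.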